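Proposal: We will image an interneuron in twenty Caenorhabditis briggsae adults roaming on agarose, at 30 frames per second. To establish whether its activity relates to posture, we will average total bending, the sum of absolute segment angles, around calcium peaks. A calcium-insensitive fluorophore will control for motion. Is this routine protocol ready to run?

Review: My concern is that a single number stands for two distinguishable processes. If they pull against each other, strong responses can add up to almost nothing. A neuron firing at two opposite points of an electrical stimulation cycle, for example, scores as unsynchronised when its spike timings are averaged around the cycle.

Your total contains both the travelling wave and steering bends. These tend to trade off in C. elegans, and I suspect that they do in its relative. You could therefore dismiss a neuron whose activity accompanies a switch between them.

Please amend the analysis first. Derive eigenworms, the principal components of posture, from your own species. Reconstruct undulation from the first two, and treat everything left as turning. Check that the former shows travelling waves and that the latter grows with path curvature. Then sum absolute angles for each mode and average each amplitude around calcium peaks during forward crawling, starting with windows of one to two seconds.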